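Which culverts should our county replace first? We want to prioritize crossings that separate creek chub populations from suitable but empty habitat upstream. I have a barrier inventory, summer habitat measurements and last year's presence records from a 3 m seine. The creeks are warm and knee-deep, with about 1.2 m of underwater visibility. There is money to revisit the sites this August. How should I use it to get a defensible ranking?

Snorkel the supposedly empty reaches at least twice before ranking anything, moving slowly upstream in good daylight. For open-water minnows, snorkeling often gives two to three times the detections of a small seine, so some of your vacant habitat may already hold chub.

Your 1.2 m visibility is no reason to keep netting. Haze lowers seine detection too, while added depth, up to about 0.4 m, helps only the snorkeler. Use capture where visibility falls below 1 m, water is too shallow, or identification needs specimens. Evidence covers few species, so check some reaches both ways, snorkeling first.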